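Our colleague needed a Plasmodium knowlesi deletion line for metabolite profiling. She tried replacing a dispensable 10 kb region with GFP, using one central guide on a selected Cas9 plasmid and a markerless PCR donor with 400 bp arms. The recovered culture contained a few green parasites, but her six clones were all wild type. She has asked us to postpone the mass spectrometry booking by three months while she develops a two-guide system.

Try rebuilding the donor with arms of at least 800 bp before accepting that delay. With homology 5 kb from the cut, 400 bp arms yield roughly one edited survivor in seven, so six negative clones are unsurprising. Doubling the arms should bring that to about half with the same guide. Distance is tolerated probably because cut parasites, lacking canonical end joining, generally use the donor or die. Evidence across loci is thin, so count green parasites after two to three weeks of recovery, then set the booking around screening 8-12 clones.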